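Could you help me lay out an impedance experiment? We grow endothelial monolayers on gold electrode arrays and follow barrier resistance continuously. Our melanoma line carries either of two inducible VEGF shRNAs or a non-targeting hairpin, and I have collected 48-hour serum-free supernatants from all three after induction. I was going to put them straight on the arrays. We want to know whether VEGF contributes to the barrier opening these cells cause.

Titrate the control supernatant on the arrays first, then compare all three at one dilution that gives a submaximal fall in resistance. At full strength, residual VEGF and other permeability factors may open the barrier as far as it will go. Your traces could overlap even with an excellent knockdown.

1. Measure VEGF by ELISA to confirm that both hairpins deplete it. Use batches matched for cell density, volume, collection time and inducer exposure.

2. Let the monolayers reach a stable resistance in starvation medium. Apply control supernatant neat and at 1:5, 1:20, 1:50 and 1:100, going further if the response has not weakened. Include knockdown supernatants if you have spare wells, and run diluent alone, since a medium change itself disturbs resistance.

3. Pick the dilution where the drop is a little short of maximal but clearly exceeds that disturbance. The 1:20 starting point for glioblastoma IL-8 on brain endothelium rests on one cell pairing, so let your own curve decide. If neat medium is already submaximal, use it neat.

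4. Lock in the dilution and analysis window before the independent replicates. Prepare every supernatant identically in warm serum-free medium, and replace the liquid in each well completely.

5. Record from the moment of addition through the first hour. Junctions can loosen within minutes and largely recover by half an hour, so a late endpoint could miss the effect.

6. Add recombinant VEGF to the diluted knockdown media until they match the diluted control. This should restore the drop.

7. Compare with a neutralising antibody and a VEGFR2 inhibitor. If receptor blockade outperforms the hairpins, suspect remaining VEGF or another ligand of that receptor.

Show the neat traces alongside the diluted ones and state the dilution. A difference supports a role for VEGF at that dose, but leaves open whether it is required at full strength or in a melanoma.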